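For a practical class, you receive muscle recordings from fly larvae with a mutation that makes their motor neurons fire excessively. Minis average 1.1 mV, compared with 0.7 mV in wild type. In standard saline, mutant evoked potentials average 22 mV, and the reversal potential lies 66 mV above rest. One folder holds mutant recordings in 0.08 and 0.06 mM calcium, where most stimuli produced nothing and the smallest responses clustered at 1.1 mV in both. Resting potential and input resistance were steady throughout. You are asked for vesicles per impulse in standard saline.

**Question 1. When would the mean mini be a misleading measure of one vesicle?**

It misleads when spontaneous events contain several vesicles, as probably happens at some hyperexcitable synapses. Such inflation can survive tetrodotoxin or calcium removal, and dividing by the inflated mean underestimates release. The sign is a mean mini larger than the first peak of evoked amplitudes recorded when release is rare.

**Question 2. Does that concern apply to these larvae?**

It does not. When most stimuli fail, the smallest responses represent single vesicles. They cluster at 1.1 mV at both calcium concentrations, exactly matching the mean mini. This mutant has larger quanta, so the usual evoked-to-mini ratio is adequate. Borrowing the wild-type value of 0.7 mV would overestimate its release.

**Question 3. How many vesicles does an impulse release?**

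Use m = V/[q(1 − V/D)], with evoked amplitude V = 22 mV, mean mini q = 1.1 mV and driving force D = 66 mV. The plain ratio is 20. Dividing by two-thirds approximately corrects for nonlinear summation and gives about 30 vesicles.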